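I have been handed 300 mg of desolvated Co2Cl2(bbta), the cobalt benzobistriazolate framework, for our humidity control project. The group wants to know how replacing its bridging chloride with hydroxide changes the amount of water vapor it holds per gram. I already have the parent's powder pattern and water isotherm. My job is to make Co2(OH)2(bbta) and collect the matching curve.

An isotherm comes from dividing the amount adsorbed by the mass of everything in the holder. Any nonporous byproduct would therefore look like an effect of changing the bridge. That makes me wary of the published KOH exchange, which can leave significant Co(OH)2, probably by pulling cobalt off the linker.

I need plenty of weak base, so that hydroxide stays dilute but never runs out. I will soak my batch in 300 mL of 1 M aqueous ammonia for 24 hours at room temperature, filter, and do that twice more with fresh solution. Three days in water follow, with daily changes, or longer if the liquid stays basic. After a methanol rinse, I will activate under vacuum at 160 °C for 12 hours and store under nitrogen.

Results differ between laboratories, so I must verify my own powder. I will measure residual chlorine for exchange, then look for Co(OH)2 near 19°, 32.5° and 38° 2θ with Cu Kα radiation. Since diffraction misses amorphous material, I will also order carbon and nitrogen analysis.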